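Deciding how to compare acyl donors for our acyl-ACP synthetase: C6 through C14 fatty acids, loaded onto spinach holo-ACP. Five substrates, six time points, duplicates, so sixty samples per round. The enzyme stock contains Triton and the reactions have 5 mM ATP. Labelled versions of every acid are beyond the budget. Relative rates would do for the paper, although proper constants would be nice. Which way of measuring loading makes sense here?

I'd use conformation-sensitive urea PAGE with densitometry. It needs no labels, tolerates Triton and ATP, and sixty samples fit on five or six mini-gels.

1. Start with 20 to 50 µM holo-ACP, 100 µM fatty acid, your 5 mM ATP, 10 mM MgCl2 and 1 mM DTT. Match Triton and solvent across substrates, since micelles sequester the longer acids.
2. Test separation first using holo-ACP and each fully loaded product. Try 18 to 20% gels with 0.5, 2.5 and 5 M urea, without SDS. Acyl-ACPs generally run faster, and C6 is likeliest to be troublesome.
3. Quench 1 to 2 µg of ACP per time point with excess EDTA and keep it cold. Don't boil, because thioesters are labile.
4. Stain with Coomassie and calculate acyl-ACP as a fraction of total ACP in each lane. Adjust enzyme to get several points below about 30% conversion, and normalise to one reference acid each round.

Include a control without fatty acid, as the enzyme can carry some through purification.

For proper constants, use a continuous pyrophosphate assay with pyrophosphatase, purine nucleoside phosphorylase and MESG at 360 nm. Check phosphate background and subtract a no-ACP blank, though low micromolar Km values will be difficult. If C6 won't resolve on gels, use reversed-phase HPLC at 214 nm after removing the Triton.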